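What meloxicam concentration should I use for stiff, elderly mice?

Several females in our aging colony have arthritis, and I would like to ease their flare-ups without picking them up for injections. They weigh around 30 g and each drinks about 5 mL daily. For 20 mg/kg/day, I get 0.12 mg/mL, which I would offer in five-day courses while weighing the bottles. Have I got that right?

Your arithmetic is correct, but please don't use that regimen. Even one such course can inflame a mouse's stomach and intestine. Females are especially liable to become ill, sometimes with peritonitis, and normal faces and nests do not rule out damage.

It is also unlikely to give steady levels. Mice do most of their drinking in the dark, and meloxicam's half-life in them is only about 2.3 hours. Work out 0.5^(hours since drinking ÷ 2.3), and you will find that about an eighth remains after seven hours. The bottles can look perfect while afternoon plasma levels lie below the estimated therapeutic range. Flavoring won't fix that.

Ask your veterinarian for another drug or route. Carprofen is better supported in water, but needs checking for arthritis and in old animals. Score comfort late in the light period. An untested regimen also needs plasma sampling at both ends of the day, early and late in the course, and gut histology.

The evidence is limited to healthy mice of one strain, and lower doses or sustained-release products may behave differently.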